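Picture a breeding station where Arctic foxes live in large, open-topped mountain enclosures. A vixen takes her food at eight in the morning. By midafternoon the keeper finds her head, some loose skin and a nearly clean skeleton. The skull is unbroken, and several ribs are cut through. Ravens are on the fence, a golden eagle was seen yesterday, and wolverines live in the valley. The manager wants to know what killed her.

Your instinct is to find a wound that bled. That is good evidence, but birds can strip a fox within four hours, wounds included. If you insist on it, you will miss eagle kills.

So the first thing you do, before turning or skinning that head, is examine the mouth. She may have bitten her attacker, and feathers can stay there long after the neck muscle has gone. Write down whether the jaws are closed, because things are less likely to get into a closed mouth after death. Open them and check the teeth, cheeks, tongue and back of the throat. Photograph any feather where it lies, take it out with clean forceps, and store it dry, away from those you picked off the ground. Save foreign hair too, though its value is untested.

Second, sample the wound margins for DNA, and only then skin the head, neck and forequarters. Spend your time on the upper neck and shoulders, and turn over that loose skin. You want talon punctures ringed by hemorrhage, as opposed to the paired holes and crushing left by canine teeth.

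Third, inspect the skull. Eagles puncture it in some prey, but they can kill an Arctic fox and leave it whole.

Fourth, those ribs. Were you thinking wolverine? Look for tooth marks, because an eagle can sever ribs as it eats. Either way, you learn only who fed.

Fifth, send the feathers to a specialist or a DNA laboratory. They could belong to a raven or to her last meal.

Now decide. Talon wounds with hemorrhage mean eagle predation. Eagle feathers in the mouth, with nothing suggesting another killer, mean probable eagle predation. Feeding signs alone mean undetermined. Finding no feathers clears nobody, and plentiful fat only argues against starvation.

This rests on very few cases, and we don't know how often it misleads. Check it against cameras, tracks and signs of struggle, and give your totals both with and without the probables.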